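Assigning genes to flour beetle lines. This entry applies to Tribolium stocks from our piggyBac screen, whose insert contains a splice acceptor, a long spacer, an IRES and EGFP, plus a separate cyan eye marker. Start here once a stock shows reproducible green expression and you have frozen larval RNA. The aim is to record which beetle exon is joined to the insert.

1. Put all three 5' RACE primers inside the EGFP coding sequence. A green larva must retain this region, whereas splicing to a cryptic acceptor near the start codon would delete any primer site in the spacer or IRES.
2. Begin with positions 200–300 for cDNA synthesis, 120–180 for the first PCR and 50–100 for the nested PCR. Adjust to favor differences from the cyan marker, whose similar transcript can compete.
3. Sequence every product, including undersized ones, because a bypass shortens the true product.
4. Trace each sequence upstream from EGFP to where it leaves the cassette. Map only the remainder, since leftover vector bases hinder alignment, and discard eye-marker products.
5. Require a cassette AG before the junction, a beetle donor at it, and flanking PCR showing a correctly oriented insertion downstream. These checks exclude artifacts.
6. Record the acceptor for each stock. The primer scheme is an inference from sparse evidence, and spacer primers are acceptable once you have shown that the mature RNA keeps the spacer.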